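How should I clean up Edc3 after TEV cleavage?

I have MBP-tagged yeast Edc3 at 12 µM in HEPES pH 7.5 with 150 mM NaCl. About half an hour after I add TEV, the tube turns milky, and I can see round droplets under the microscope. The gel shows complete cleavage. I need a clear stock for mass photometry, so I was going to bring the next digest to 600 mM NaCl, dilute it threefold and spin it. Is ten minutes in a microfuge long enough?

Best answer: That spin could put most of your Edc3 in the pellet. Its condensates resist both salt and glycerol, and they form below 1 µM, whereas your dilution only reaches 4 µM. They do dissolve in arginine, especially while fresh. Day-old droplets need more.

Leave most of your stock tagged and cleave a little. Within an hour of clouding, bring aliquots to 0, 50, 100, 250, 500 and 750 mM arginine, adjusted to pH 7.5, at equal protein concentration. Include salt and glycerol tubes for comparison. Look for droplets, spin, and run equal volumes of supernatant and unspun sample on a gel. Divide the supernatant Edc3 band by the unspun one, and take the lowest dose giving nearly 1. The evidence for arginine comes from imaging, so this is your check on yield.

If TEV works at that dose, cleave in it and keep it in every later buffer. Measure that day, diluting just before acquisition and matching residual arginine in the blank and calibrants. Try two residual levels, since arginine can weaken real oligomers.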